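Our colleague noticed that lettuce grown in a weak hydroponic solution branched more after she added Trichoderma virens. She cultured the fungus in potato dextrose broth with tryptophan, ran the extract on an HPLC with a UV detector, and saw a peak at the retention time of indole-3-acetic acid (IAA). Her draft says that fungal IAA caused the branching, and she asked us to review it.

The sample comes from the wrong medium to support that claim. A proven producer can release no detectable IAA in dilute plant medium, even with ample tryptophan, and still promote branching there. No detector can settle this from broth alone.

She should grow the fungus in broth and in her hydroponic solution side by side, recording any sugar needed for growth. After 48 hours, she should split each mycelium into fresh medium with and without 10 mM tryptophan. Two days later, she can acidify the filtrates to pH 3 and extract them with ethyl acetate in darkness, alongside sterile blanks and IAA-spiked medium.

Other metabolites can travel with IAA, so the peak should also match the standard's spectrum and grow with tryptophan. Each extract should then be tested for 24 hours on Arabidopsis DR5::GUS auxin reporter seedlings, against solvent and IAA controls.

If only broth passes, the draft should call production in hydroponics unsupported. Traces or root-induced synthesis would remain possible, and mass spectrometry of solution from planted vessels could help check both.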